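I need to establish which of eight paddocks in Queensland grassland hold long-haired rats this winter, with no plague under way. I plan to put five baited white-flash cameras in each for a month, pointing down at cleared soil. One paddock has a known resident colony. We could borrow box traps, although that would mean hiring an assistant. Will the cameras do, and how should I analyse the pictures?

A rushed answer would send you off to hire a trapper you don't need. This camera arrangement does mislead when the target is the Julia Creek dunnart, which it can largely miss while photographing other mammals freely. Your target is the long-haired rat, and in this grassland the cameras detect it more often per night than box traps do. Your plan suits the animal.

1. Install the cameras as proposed, with the same bait and servicing in every paddock, so that the rates are comparable.

2. Log the nights on which each unit works. Five cameras over 30 nights give at most 150 camera-nights per paddock, and flat batteries or full cards reduce that.

3. Sort the rat pictures into events, for instance by requiring a ten-minute gap between them. Keep one tally with uncertain identifications and one without.

4. In the colony paddock, divide rat events by working camera-nights to get p. Detection results vary among labs, and this checks your own at no extra field cost.

5. For each paddock without a rat picture, calculate P = 1 − (1 − p)^n, where n is its working camera-nights. This is the chance that you would have recorded rats at least once if they were as detectable there as at the colony.

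6. Repeat the calculation with Poisson confidence limits on the event count. Repeat visitors or a smaller population can make P optimistic, so leave some margin.

7. Give P beside every blank. Where it is low, call the paddock unresolved and extend the deployment. A 95% chance takes ln(0.05)/ln(1 − p) camera-nights.

Any paddock with a clear picture of the rat counts as a presence straight away. Leave the box traps with their owner and go ahead with the cameras.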